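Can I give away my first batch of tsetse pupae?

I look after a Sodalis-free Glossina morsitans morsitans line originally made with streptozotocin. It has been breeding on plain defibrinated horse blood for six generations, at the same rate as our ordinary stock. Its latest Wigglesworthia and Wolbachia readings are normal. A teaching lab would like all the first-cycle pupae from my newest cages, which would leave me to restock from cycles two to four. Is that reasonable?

Six generations on plain blood is the detail that settles this. Your females have never been fed the drug, so you can give away those pupae and restock as planned.

Relying on later cycles is dangerous when the mothers themselves are drinking streptozotocin at 2.5–20 µg/ml. Their ovaries atrophy and they deposit nothing after the first cycle, even though Wigglesworthia readings look healthy. That is why new lines are founded with continuous feeding at just 0.5 µg/ml, with every pupa kept. Your flies have no such exposure, and their breeding record already shows sustained fertility.

Ordinary colony management is enough.

1. Work out replacements from your records. Multiply the females expected to be alive in each of cycles two to four by the usual pupae per female for that cycle, and add the results. Multiply by the fraction that emerge, then by about one half, to estimate daughters.
2. Check that this covers your restocking needs with your normal margin, and hand over the first batch.
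3. Continue feeding unmedicated blood about every 48 hours. A cleared line needs no maintenance antibiotic.
4. Collect the later pupae, label them by cage and date, and log larvae per surviving female as usual.
5. Mate the new females three to four days after emergence, using males from the same line.
6. Maintain the fortnightly Sodalis check, using qPCR for a single-copy gene such as exochitinase together with microaerophilic culture. Your ordinary stock supplies positive controls. Express Wigglesworthia and Wolbachia as genome copies per host genome, against stock flies of matching age.

You have no need for a dose pilot or ovary dissections before agreeing to the request.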